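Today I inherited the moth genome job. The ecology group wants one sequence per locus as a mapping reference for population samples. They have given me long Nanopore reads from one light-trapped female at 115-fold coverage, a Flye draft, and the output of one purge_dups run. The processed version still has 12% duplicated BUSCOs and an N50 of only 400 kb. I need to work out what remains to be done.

What matters most is reassembling without the reads that built the flagged haplotigs. Her two haplotypes probably split the graph, and trimming the contig list again would leave every resulting break in place. I can afford to lose reads, since affected loci should keep nearly 60-fold coverage.

I will run LAST and last-split against the unpurged draft so each read can find its own allele. Reads landing on haplotigs go, and all the others, unaligned included, enter a clean Flye run. Then I repeat until purge_dups comes up empty. I must reread the depth histogram and adjust the cutoffs every cycle, or good half-depth sequence could look redundant.

I will archive each version, because the best mix of high N50 and low duplication may come midway. Any version with a clear fall in complete BUSCOs is out. Before polishing, I will check for full depth with the original reads, allowing for half on Z and W.

The scant evidence comes from tunicates, so I will adopt the result only if it improves on what I was handed.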